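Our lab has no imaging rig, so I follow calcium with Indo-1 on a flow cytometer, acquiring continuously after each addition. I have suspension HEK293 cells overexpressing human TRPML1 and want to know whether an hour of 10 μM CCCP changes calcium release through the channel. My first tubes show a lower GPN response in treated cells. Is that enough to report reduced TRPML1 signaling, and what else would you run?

Measure the ML-SA1 response in its own tubes, because it may well go up while GPN goes down. GPN bypasses TRPML1 and approximates store content. Flux through the channel scales with channel number × open probability × driving force. Oxidants produced under CCCP keep open probability high, and that can outweigh the calcium lost through leakage, even in an overexpressing line.

1. Split each suspension into matched aliquots for GPN and ML-SA1. Move each into calcium-free buffer with 1 mM EGTA just before acquisition. Titrate the agonist to a submaximal dose, and keep the addition gap short enough to catch the peak.
2. Subtract the resting Indo-1 ratio from the peak ratio, then divide treated by vehicle for each stimulus.
3. Interpret the pair. GPN below one and ML-SA1 above one points to sensitized channels with a standing leak. Two values below one indicate depletion without ruling out sensitization. A drop confined to ML-SA1 points to fewer or inhibited channels.
4. Arrange whole-endolysosome patch clamp, in which the pipette sets the luminal contents. Look for greater basal current in your line, or greater agonist-evoked current at native expression.
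5. Test the role of oxidants with 5 mM N-acetylcysteine and with zebrafish TRPML1.1, which responds to agonist but not to oxidants. Each should remove most of the basal current increase. These controls are established for currents, so verify them for Indo-1 signals. Blocking oxidant-activated channels may take 50 μM ML-SI3.
6. Check acute CCCP addition and lysosomal pH before attributing anything to protonophore action. Direct activation is not expected at this dose, and unchanged LysoTracker staining can conceal modest pH shifts.

Describe the leak as inferred, since you have not measured luminal calcium and GPN can draw on the ER too. Saturating agonist or almost exhausted stores may abolish the increase.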